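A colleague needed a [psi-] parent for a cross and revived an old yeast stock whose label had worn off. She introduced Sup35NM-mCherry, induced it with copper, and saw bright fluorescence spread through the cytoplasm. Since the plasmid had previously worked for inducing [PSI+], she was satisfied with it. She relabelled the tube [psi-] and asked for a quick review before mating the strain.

The label should read "undetermined." A [PSI+] stock would probably have looked just the same with this fusion. The likely, though unproven, explanation is that the protein gets cut, leaving fluorescent pieces that cannot join aggregates. Brightness is thus no reassurance, and the ability to induce the prion does not show that a reporter can reveal it.

She should repeat the test with Sup35NM-TagRFP-T, which keeps her in red, or with Sup35NM-GFP. The same plasmid should go into a verified [PSI+] strain and a [psi-][pin-] strain. She can induce all three with 50 µM copper sulfate, stop as soon as the positive has distinct foci, and compare the fractions of cells containing them. Rings and rods need their own count, as they suggest newly formed aggregates. Without foci in the positive, a diffuse stock tells her nothing.

Before crossing, she should confirm that the stock lacks SDS-resistant Sup35 on a semi-denaturing agarose gel. An overlooked prion would pass to the progeny.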